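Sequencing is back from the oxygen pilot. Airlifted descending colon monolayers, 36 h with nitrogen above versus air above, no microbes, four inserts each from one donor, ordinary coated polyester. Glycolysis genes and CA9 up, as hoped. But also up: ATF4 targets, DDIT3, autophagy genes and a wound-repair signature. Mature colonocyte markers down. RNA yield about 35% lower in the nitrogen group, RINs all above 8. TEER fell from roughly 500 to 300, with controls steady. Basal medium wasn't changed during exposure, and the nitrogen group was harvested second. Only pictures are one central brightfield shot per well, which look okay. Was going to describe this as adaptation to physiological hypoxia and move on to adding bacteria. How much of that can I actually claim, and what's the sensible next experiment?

You can claim a hypoxic response, but not yet physiological adaptation. CA9 and glycolysis show that the cells sensed low oxygen. ATF4 targets, DDIT3, repair genes, lower RNA yield and a 40% TEER drop together suggest injury, possibly with cell loss. Good RINs only describe the RNA you recovered, and central photographs can miss bare patches. Lower colonocyte markers could reflect either dedifferentiation or loss of mature cells.

I'd write: "In monolayers from one donor, 36 hours of apical nitrogen induced hypoxia-responsive and stress-associated transcription, with reduced barrier resistance and mature colonocyte marker expression." Note that harvest order was confounded with treatment, though it is unlikely to explain everything.

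My leading suspect is the support. Primary monolayers on coated 0.4 µm polyester can look healthy in air, turn patchy within two days of anoxia, and detach once bacteria are added. Next is glucose depletion or acidification from increased glycolysis in unchanged medium. Also check the gas, because dry nitrogen dehydrates the surface, and omitting CO2 can upset bicarbonate buffering. If you saved the medium, measure glucose and lactate now.

Hold off on bacteria for one experiment. Make inserts from 8 µm polyester with a roughly 5 µm dried collagen I film, anchored with aminosilane and glutaraldehyde and coated with 1% Matrigel. Large pores alone prevent confluence, and the film may soften the surface and spread nutrients, though that is unproven. Compare these with your current inserts, each under air or nitrogen, with both gases humidified and containing 5% CO2 in matching chambers. Refresh basal medium every 12 hours, and add one nitrogen group on current inserts without changes. Use three or four inserts per group, plus sisters for staining, and harvest in alternating order with immediate lysis.

Follow TEER, glucose, lactate and pH, then at 36 hours tile whole membranes for nuclei, ZO-1 and cleaved caspase-3. qPCR for CA9, DDIT3, TRIB3 and SLC26A3 is enough at this stage. Rescue by the film inserts implicates the support, and rescue by feeding points to medium exhaustion. If neither works, try high-pore-density 0.4 µm inserts, basal rocking or 1 to 2% apical oxygen.

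Move on when CA9 stays up with intact coverage, stable TEER and stress markers near control, and confirm in two more donors before calling it adaptation. Keep bacteria-free controls on the same support, since film inserts can raise baseline IL-8.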